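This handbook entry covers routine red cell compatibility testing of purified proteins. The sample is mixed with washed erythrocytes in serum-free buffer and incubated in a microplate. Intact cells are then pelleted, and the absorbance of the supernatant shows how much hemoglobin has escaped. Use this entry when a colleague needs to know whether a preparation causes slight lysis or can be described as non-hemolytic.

1. **Set zero with bovine serum albumin (BSA) in the sample's buffer.** Cells without added protein can lyse during incubation, while a sample protein may shield them. Subtracting buffer alone can therefore cancel real activity, and "same as buffer" does not prove its absence.
2. **Match BSA molarity at each dose.** Protection may vary with concentration. Match mass too when molecular weights differ widely.
3. **Plate sample, BSA, buffer and full-lysis wells together, and take a starting reading.** This reveals background that develops during incubation. If BSA drifts far upward, titrate it, incubate more briefly or obtain fresher cells.
4. **Report 100 × (A_sample − A_BSA) / (A_full − A_BSA) as percent hemolysis, where A is absorbance.** Record buffer separately. The protective effect is known mainly from practical observation, so its size needs measuring here.
5. **Verify weak positives with a dose series and an inactive mutant or second inert protein.** A harmless sample may shield cells less than albumin does.
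6. **If every well contains carrier BSA, test without it as well.** Albumin can bind and block some lytic agents.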